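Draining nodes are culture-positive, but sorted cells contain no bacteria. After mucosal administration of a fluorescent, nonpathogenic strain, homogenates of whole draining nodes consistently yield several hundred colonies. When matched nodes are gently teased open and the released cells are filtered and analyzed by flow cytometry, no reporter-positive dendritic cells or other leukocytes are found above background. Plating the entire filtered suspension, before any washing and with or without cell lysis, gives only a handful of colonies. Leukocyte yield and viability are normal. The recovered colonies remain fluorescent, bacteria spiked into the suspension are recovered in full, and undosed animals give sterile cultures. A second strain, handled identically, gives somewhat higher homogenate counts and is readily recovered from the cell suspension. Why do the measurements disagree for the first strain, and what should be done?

The first strain is most likely in the material you discard, and may never have entered the lymphoid tissue. Teasing releases lymphocytes well but leaves the capsule, attached lymphatics, stroma, sinus macrophages and many dendritic cells in the remnant or on the filter, whereas homogenization samples everything. Plating the unwashed suspension shows that the bacteria are already missing before cytometry, and the spike recovery argues against killing in the suspension. The second strain presumably sits free or in easily released cells.

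There are three locations to consider, likeliest first:

1. The bacteria are lodged on the capsule or in attached lymphatics or fat. This can account for several hundred colonies, and trimming and rinsing are unlikely to remove them all. Collect nodes first with clean instruments to limit carryover from the mucosa.
2. They are in retained cells, such as subcapsular sinus or medullary macrophages, or are bound to stroma. Enzymatic digestion should help release them.
3. They form extracellular clumps that stay in the tissue or catch on the mesh. These need mechanical dispersal and will not appear in a leukocyte gate.

To establish location, image fixed sections of untrimmed nodes for both strains, stained for B220, CD3 and DAPI, with CD169, CD11c and LYVE-1 on adjacent sections. Scan whole sections, including margins, at several depths, since bacteria will be sparse. Count intact bacteria separately in surrounding tissue, capsule or subcapsular sinus, and B-cell and T-cell zones. Only peripheral bacteria would mean drainage without demonstrated entry on that day.

In matched nodes, account for every fraction. Trim and rinse each node, tease it as usual, and separately plate the homogenized fat, rinse, filtrate, filter backwash and homogenized remnant. The total should approach that of whole nodes. The remnant includes the capsule, so colonies there do not prove entry.

If imaging places the bacteria inside, digest minced nodes with about 1 mg/mL collagenase D and 0.1 mg/mL DNase I for 30 minutes at 37°C without antibiotics, adding dispase if you need stromal cells. Check that the strain survives this, and plate any undigested residue. A gentamicin protection assay on the digest can test whether susceptible bacteria are intracellular.

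Even then, several hundred bacteria among millions of cells may fall below cytometry background, so sort macrophage, dendritic cell and stromal populations and plate them regardless of fluorescence. Sinus macrophages survive isolation poorly, so rely on the sections for those. Meanwhile, report whole-node counts as viable bacteria in the node and attached tissue, and use imaging to compare entry between strains.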